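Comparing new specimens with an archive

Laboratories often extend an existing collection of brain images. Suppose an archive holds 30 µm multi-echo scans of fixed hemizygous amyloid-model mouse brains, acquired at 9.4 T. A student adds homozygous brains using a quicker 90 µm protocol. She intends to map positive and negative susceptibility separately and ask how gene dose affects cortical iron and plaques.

Most plaques in such tissue are mainly diamagnetic and under 70 µm wide, smaller than one of her voxels. Their dilution and poorly sampled fields probably explain why coarsening tilts the output of DECOMPOSE-QSM. Simple cancellation predicts that both components decrease. In fact, between 30 and 90 µm, cortical diamagnetic magnitude (|DCS|) decreases while mean paramagnetic susceptibility (PCS) increases, imitating iron accumulation.

Genotypes must therefore be compared at one resolution. Denoise the complex images and discard noisy late echoes. Crop the archived k-space to several coarser grids, ending at 90 µm, with the field of view held constant. On every grid, perform unwrapping, background removal, per-echo inversion and decomposition anew, using kernels of equal physical extent. Merely averaging the archived maps conceals the reconstruction's contribution.

Next, trace net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) across grids in the same cortex, avoiding vessels and artifacts. The curves measure the bias, and the 90 µm versions provide the comparison group. The pattern rests on limited fixed-tissue work and needs retesting in living animals, white matter, iron-dominated plaques or other algorithms.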